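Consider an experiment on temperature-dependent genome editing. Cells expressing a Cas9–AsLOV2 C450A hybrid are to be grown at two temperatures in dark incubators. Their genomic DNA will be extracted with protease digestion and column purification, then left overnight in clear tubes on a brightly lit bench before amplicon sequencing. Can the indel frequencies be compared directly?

The usual course is to sequence both sets and compare them, and here that is correct. Light matters while a C450A protein can still affect the readout. For example, 16 hours of continuous blue light at about 6 W/m² turns off an AraC–AsLOV2 C450A hybrid in growing *E. coli*.

In this experiment, editing takes place in darkness, and purification removes Cas9 before the tubes reach the bench. The indels are already fixed in the DNA. Leave the tubes unshielded, prepare the libraries as normal, and compare the fraction of edited reads at the two temperatures.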